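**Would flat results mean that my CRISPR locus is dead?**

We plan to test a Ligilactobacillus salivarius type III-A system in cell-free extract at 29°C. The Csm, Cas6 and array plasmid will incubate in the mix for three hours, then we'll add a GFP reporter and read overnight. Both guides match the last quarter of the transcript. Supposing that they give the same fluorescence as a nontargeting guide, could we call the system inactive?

**Best answer**

You would be inferring a lack of function from one arrangement of one assay. Choices such as order of addition can decide whether a working component produces any signal, and when all the samples share those choices, their agreement can't tell you whether the component or the arrangement failed.

Your guides share two such choices: the effector is made before the reporter arrives, and the targets lie late in the transcript. Either could leave fluorescence at the control level and lead you to write off a functional locus.

So no, the result would be inconclusive. Three hours of pre-expression strengthens repression by type I-E Cascade, but can erase it for L. salivarius Csm. Nobody knows why. An active Csm complex may also show nothing at a late site, though the evidence for that is thin.

Put 1 nM effector plasmid and 0.5 nM reporter into the mix together, start reading immediately, and continue for 16 hours. Design several guides against the early part of the transcript, avoiding targets whose flanks pair with the crRNA's repeat-derived tag. If these also match the nontargeting control, try other early sites, still adding every plasmid at time zero.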